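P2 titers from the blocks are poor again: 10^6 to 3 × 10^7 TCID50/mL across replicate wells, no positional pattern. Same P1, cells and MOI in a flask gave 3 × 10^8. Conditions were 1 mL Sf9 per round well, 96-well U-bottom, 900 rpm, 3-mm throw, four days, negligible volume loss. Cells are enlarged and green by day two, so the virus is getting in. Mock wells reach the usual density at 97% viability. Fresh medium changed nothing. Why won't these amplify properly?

Most likely, 900 rpm is too slow to keep infected cells suspended in round wells. They settle faster as they swell and need more oxygen, so mocks can thrive while virus production suffers.

1. Keep your blocks and 1 mL volume, but shake at about 1,200 rpm on the 3-mm throw throughout. The exact speed needed may vary, so check that swollen cells stay suspended, mocks stay viable and the seal stays dry.
2. Split one infected batch between 900 rpm, 1,200 rpm and a flask, or run the speeds in turn. Look for pellets immediately after stopping the shaker, and titer on days three and four. Recovery would confirm the mixing problem.
3. If titers still lag, try 500 µL or square 96-well blocks, whose corners act as baffles. Failing that, use 24-well square blocks with 3 mL at 250 rpm on a 25-mm throw, or flasks.

Restart from P1, and use your good flask P2 meanwhile.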